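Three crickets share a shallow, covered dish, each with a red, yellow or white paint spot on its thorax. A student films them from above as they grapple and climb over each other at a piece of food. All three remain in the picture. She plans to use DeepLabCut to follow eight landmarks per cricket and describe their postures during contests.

**Which kind of project should she create, and why?**

She should create a single-animal project with separate body parts for each cricket. A multi-animal project detects points, assembles them into animals and links those over time. Overlapping bodies cause dropped points and identity swaps, which extra labeling does little to repair. Single-animal mode always predicts every named point. Since the group is fixed and the paint reveals identity, the names can specify the individual, and more of each contest may be recovered correctly.

**How should she build and train it?**

She sets `multianimal=False` and defines 3 × 8 = 24 parts, including `red_head`, `yellow_head` and `white_head`. Skeleton links join only parts of the same cricket. She labels all three by their paint in each training frame, includes many grapples, and adds about 200 frames per round until held-out accuracy stops rising.

Had the crickets been unmarked, she would first run a multi-animal tracker with about six points each, correct its swaps, and draw two individually colored points on each animal. She would then train and predict on that marked video.

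**How can she tell whether it worked?**

The approach has been tried mainly on mice, so she should compare both modes on hand-labeled crowded and uncrowded scenes kept out of training. A point is correct if it has the right cricket and landmark and lies within a tolerance suited to her posture measurements.

She calculates target match, which is correct points divided by all ground-truth points, and prediction match, which is correct points divided by predicted points. Target match decides, because prediction match ignores dropped points.

She also counts misplaced points, wrong landmarks and wrong identities separately, since the first two can increase. Finally, she flags jumps and impossible body lengths, and deletes any stretch when a cricket is absent, because it would still receive coordinates.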